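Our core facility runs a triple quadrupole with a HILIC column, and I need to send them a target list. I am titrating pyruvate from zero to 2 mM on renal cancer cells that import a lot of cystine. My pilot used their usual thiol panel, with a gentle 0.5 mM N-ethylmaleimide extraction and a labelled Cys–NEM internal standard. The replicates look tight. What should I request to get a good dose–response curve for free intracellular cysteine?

Request a different extraction and different analytes. Pyruvate holds cysteine in a reversible thiazolidine, 2MTDC, which unloads when N-ethylmaleimide (NEM) removes the free thiol. Gentle capping still does this, and an internal standard cannot correct it. Your curve could stay flat while free cysteine drops.

1. Extract each dose in 80% methanol without NEM, and scale reconstitution to cell volume.
2. Target 1DC and 3GC, the irreversible products of cysteine reacting with triose phosphates before harvest.
3. Prepare standards by incubating 2.5 mM labelled cysteine with 1 mM dihydroxyacetone phosphate or glyceraldehyde-3-phosphate, respectively, for one hour at 37°C. Quench with ten volumes of your NEM solvent.
4. Optimise transitions on these, allowing for the label. The unlabelled positive precursor is m/z 194.0 for both and for carboxyethylcysteine, so verify retention and fragments.
5. Plot each conjugate-to-standard ratio relative to zero pyruvate. Follow 2MTDC (negative precursor 190.0) in unspiked portions.

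Include triose phosphates and spent medium, since precursor supply or export could also bend the curve. The readout is relative and lightly validated, so first confirm that it climbs across 50–800 µM cystine.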